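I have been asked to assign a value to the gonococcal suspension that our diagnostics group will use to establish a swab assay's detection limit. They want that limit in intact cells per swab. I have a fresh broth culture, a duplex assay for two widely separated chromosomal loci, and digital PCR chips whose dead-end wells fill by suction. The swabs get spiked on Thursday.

If I undercount this stock, their assay will look more sensitive than it is. Combining culture and reagents in a tube invites that error, because PCR mix can lyse gonococci and let the two loci drift into different wells. I need the cells confined first. I will draw in a partial fill of culture diluted in PCR-compatible medium, follow with mix concentrated enough to finish at 1x, and add oil last. A cell that ruptures then still scores double positive. How much this beats quick premixing is uncertain, so I will run that too and plate the stock.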